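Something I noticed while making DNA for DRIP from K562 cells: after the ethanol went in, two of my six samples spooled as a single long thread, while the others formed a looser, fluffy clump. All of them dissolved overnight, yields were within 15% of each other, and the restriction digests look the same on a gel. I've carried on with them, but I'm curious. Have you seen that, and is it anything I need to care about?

It's nothing to worry about, and you were right to carry on. Both threads and fluffy clumps are normal ways for genomic DNA to come out of ethanol, even among samples prepared side by side.

The form mostly reflects what happens in the first few seconds of mixing. If the ethanol meets the viscous DNA solution gradually, strands get drawn out and wind into one rope, whereas quicker mixing starts precipitation in many places and gives a looser tangle. Small differences in local DNA concentration, salt or fragment length can contribute too.

Your own observations cover the things that would matter:

- All six formed a visible mass, which indicates long DNA. Badly sheared DNA tends to give a haze that has to be spun down.
- They all dissolved and gave yields within 15%, which is ordinary variation for spooling and for pipetting viscous DNA.
- The digests match, so the samples are entering the immunoprecipitation with comparable fragment sizes.

There's no reason to expect the shape of the precipitate to reflect R-loop content, and your usual RNase H control and qPCR loci are all the checking you need. If you'd like more uniform preps next time, invert each tube gently as soon as its ethanol goes in, and keep going until the DNA gathers into a compact white mass.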